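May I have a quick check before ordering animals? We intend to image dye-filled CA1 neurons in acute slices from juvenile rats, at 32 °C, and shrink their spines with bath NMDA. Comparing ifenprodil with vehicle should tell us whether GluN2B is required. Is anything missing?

Your comparison equates a hindered protein with a missing one, but hindered proteins still bind things, with consequences of their own. An uncuttable site in the protein HCF-1 reduces nearby sugar attachment, probably by holding on to the enzyme responsible, while deleting the site barely matters.

Your receptors will still bind NMDA. In mice, that triggers GluN2B-dependent shrinkage even when Ro 25-6981 halves the current. Ifenprodil shares its allosteric site, so I suspect you would get a false negative in rats.

Block the glutamate site competitively instead. Give 2 µM conantokin-G for 40 minutes before recording, and leave it in throughout. Verify that it reduces NMDA receptor field potentials in your slices, and add an MK-801 group: shrinkage that survives pore block would show that reducing current is the wrong test in rats too.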